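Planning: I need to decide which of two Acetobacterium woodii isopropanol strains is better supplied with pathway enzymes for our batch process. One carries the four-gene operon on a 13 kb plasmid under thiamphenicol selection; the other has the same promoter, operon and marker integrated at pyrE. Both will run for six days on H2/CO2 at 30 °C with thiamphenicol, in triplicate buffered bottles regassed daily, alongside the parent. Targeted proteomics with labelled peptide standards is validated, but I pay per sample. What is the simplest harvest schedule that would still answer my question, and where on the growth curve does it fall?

A time course is only worth buying if the ranking of the strains is likely to reverse during the batch. Promoter activity may well change as growth slows, but both strains use the same promoter to make the same four proteins in the same host. Regulation and degradation should therefore act similarly on both, leaving gene dosage as the main difference. That probably favours the plasmid, although I need the measurement to know by how much.

Plasmid loss could erode that advantage, since 13 kb is a burden and the resistance enzyme gradually inactivates the drug. However, thiamphenicol lacks the nitro group through which anaerobes readily disable chloramphenicol, and a batch on H2/CO2 involves only a handful of doublings. Cells that have lost or rearranged the plasmid need growth to take over. If I harvest when most of those doublings are finished, the sample will already reflect most of that damage.

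Unequal growth is more relevant to timing. The plasmid strain may lag, so a fixed hour could compare growing cells with resting ones. Gas transfer may also make growth nearly linear, leaving no tidy exponential midpoint. Optical density readings at the daily regassing will let me match the cultures by stage without paying for more proteomics.

What about day six itself? By then acetate accumulation and energy limitation may have reduced synthesis, but cells that have stopped dividing no longer dilute their enzymes. I have no specific reason to expect identical proteins to disappear much faster in one strain. A late sample would mostly describe ageing common to both, which would be unlikely to change my choice.

I will take one harvest per bottle in late growth, as its density curve first starts to bend towards the plateau, and compare each enzyme per unit of total protein. That makes nine samples, including the parent. I am fairly sure this will identify the better supplied strain for a batch of this length.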